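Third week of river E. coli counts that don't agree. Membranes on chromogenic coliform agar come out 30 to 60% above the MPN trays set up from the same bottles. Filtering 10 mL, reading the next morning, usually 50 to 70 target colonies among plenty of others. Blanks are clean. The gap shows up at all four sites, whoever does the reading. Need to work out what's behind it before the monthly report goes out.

My best bet is overcounting on crowded membranes. Chromogenic coliform agar is intended for water with little background flora. With river samples, colour spreads into neighbouring colonies, and dark coliforms get scored as E. coli by every reader.

I would check these in order:

1. The membranes may include false positives. Filter 10, 3 and 1 mL in duplicate, each in about 20 mL of sterile diluent, aiming for under 100 total colonies. Read after 21 to 24 hours at 36 °C, counting only dark blue to violet colonies. If counts per 100 mL fall towards the MPN at smaller volumes, crowding is responsible, and pooling counts from two or three 3 mL membranes should fix it.

2. The trays may be reading low. Short incubation or a tired UV lamp hides weak positives. Check the incubator temperature, read against an in-date comparator at 365 nm, and reread near the end of the permitted window (22 hours for Colilert-18, 28 for Colilert). If more wells turn positive, read later routinely.

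3. The portions may differ. Bacteria settle with silt, so shake before each withdrawal and alternate which test goes first. Pipette the 10 mL rather than trusting funnel marks, and check the MPN table and dilution factor.

4. The methods may simply recover stressed cells differently. Accept this only once the other checks pass.

The quickest way to separate these is to purify about 30 counted colonies from your latest plates, including borderline ones in proportion, and identify them by MALDI-TOF, or oxidase plus indole at 44 °C. If false positives explain the whole gap, roughly 7 to 11 should fail. If nearly all confirm, test both methods with a quantified E. coli reference material.

If it is unresolved by the deadline, report your designated method and note the discrepancy, without averaging. Given a free choice, I would report the MPN once the tray checks pass, flagging any site where the two results straddle a limit.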